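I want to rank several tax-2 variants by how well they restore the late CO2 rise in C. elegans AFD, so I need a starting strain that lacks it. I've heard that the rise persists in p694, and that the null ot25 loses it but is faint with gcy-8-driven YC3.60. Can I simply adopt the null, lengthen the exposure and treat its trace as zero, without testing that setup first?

Choose the null, but test the zero before you rank anything against it. The rise actually grows in p694, probably through leftover gene function, so ot25 is your best starting strain. Longer exposures make it recordable, but they have not been shown to restore sensitivity to a small rise.

This matters for your ranking because the sensor's promoter depends on tax-2. A variant could brighten the neuron and expose a previously hidden rise, which you would mistake for restoring it.

In shared sessions, image ot25, p694 and wild type, plus wild type with the illumination reduced to match the null's signal at the same exposure. Aim for 10–20 animals each, using three minutes of 3% CO2 in 21% O2. Score the rise on its own as the fractional YFP/CFP change from the 30 seconds preceding onset to the pulse's closing 30 seconds.

Should dimming erase the wild-type rise, try a brighter sensor driven independently of tax-2. Begin ranking variants once you can see the rise in equally faint wild type while the null still lacks it.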